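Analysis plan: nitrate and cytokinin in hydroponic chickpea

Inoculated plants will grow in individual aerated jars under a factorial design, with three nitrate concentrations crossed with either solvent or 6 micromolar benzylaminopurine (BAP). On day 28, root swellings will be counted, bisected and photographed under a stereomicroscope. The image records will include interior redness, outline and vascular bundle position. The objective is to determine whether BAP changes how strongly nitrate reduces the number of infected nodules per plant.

These counts arise from two processes. Rhizobia induce infected nodules, while BAP induces pseudonodules that lack rhizobia. By harvest, both can have pink centres and peripheral bundles, and nitrate suppresses both. An interaction calculated from photographs could therefore reflect pseudonodules alone.

The primary outcome will instead rest on histology. Structures will be drawn randomly from each plant, irrespective of redness, sectioned centrally and stained with 0.05% toluidine blue (pH 4.4). A positive call requires enlarged central cells containing dark purple material. A negative call requires several sections with only smaller, internally unstained cells. Wall staining will be disregarded, and decayed specimens reported as unscorable.

For each plant, estimated infected nodules = total structures × infected fraction of its scored sample. These estimates will enter the factorial model, with no fraction shared between treatments.

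Uninoculated BAP jars and inoculated solvent jars will calibrate staining, and uninoculated solvent jars will monitor contamination. Because the error of colour scoring under combined treatment is unknown, we will tabulate redness against histology. Conclusions will concern infection only, since staining does not measure fixation.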